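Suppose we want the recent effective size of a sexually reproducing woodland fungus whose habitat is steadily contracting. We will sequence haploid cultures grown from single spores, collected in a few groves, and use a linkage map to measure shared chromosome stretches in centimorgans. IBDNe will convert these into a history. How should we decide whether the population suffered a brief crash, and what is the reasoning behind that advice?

Two genomes with a common ancestor g generations back are separated by 2g meioses, so their shared stretches average 100/(2g) cM. That gives 2.5 cM at 20 generations and 50 cM at one. Raising a minimum length to 4 cM therefore discards many older stretches while retaining those of immediate relatives.

Those long stretches matter. In simulated shrinking Plasmodium falciparum populations, stretches younger than 1.5 generations cause part of a false dip near generation 20. This is known because removing them greatly reduces it, and the arithmetic alone does not predict it. The cause of field dips remains unknown, laboratories' results disagree, and fungi may differ.

The test follows directly. Simulate a smooth decline with your sampling, map and markers, keeping genealogies. Remove true stretches under 1.5 generations old and overlapping calls in the same pair, fitting both sets before and after. Improvement makes relatives a possible cause. Persistence in calls alone suggests miscalling, and persistence in true stretches suggests estimation or sampling.

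Real spores provide no segment ages, so report the trend and require independent evidence for a crash.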